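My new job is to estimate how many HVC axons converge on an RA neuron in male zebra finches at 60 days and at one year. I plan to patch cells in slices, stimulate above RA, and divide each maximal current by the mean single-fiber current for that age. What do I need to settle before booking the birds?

My numerator could depend on how I cut. Straight parasagittal slices may give smaller maxima than slices angled at 26°, and then I'd undercount. I have no figure for the difference, so I'll spend a few one-year-olds finding out.

Each gets one hemisphere cut each way, with side and order alternating. I'll sample several cells per slice and keep my electrode search constant. If angled slices keep giving bigger maxima with similar single-fiber currents, I'll use them at both ages. If they don't, I'll make sure I tilted the right way, then commit both groups to whichever cut recruits more.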